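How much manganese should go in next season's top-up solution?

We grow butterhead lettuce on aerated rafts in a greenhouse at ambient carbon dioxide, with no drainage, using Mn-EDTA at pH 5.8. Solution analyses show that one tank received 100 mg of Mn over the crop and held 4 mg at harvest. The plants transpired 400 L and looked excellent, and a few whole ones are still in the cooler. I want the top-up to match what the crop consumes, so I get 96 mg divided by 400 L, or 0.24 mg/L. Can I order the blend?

Your 96 mg comes entirely from water analyses, and the element is manganese. For most nutrients, removal from solution matches uptake within about 10%. For Mn, anywhere from none to over half of the amount removed may be absent from the plants, even with chelate, pH 5.8 and a healthy crop. Your 0.24 mg/L is therefore an upper bound on consumption per liter transpired. Halving it would be a guess, since your tank may have no gap.

Use the plants in the cooler before ordering.

1. Confirm that the 100 mg covers the starting fill, every top-up and pH-control additions, using measured concentrations.
2. Divide representative plants into young leaves, mature leaves and roots, keeping any stem too. Dry, weigh and analyze each part. Young leaves alone would read low, and roots cannot be assumed to hold whatever the leaves lack.
3. Multiply each dry mass in kg by its Mn concentration in mg/kg, add the products and scale to the tank's plant count. This is your uptake.
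4. Calculate recovery as (uptake + 4 mg) / 100 mg, and make the same budget for several other elements. If they reach 90 to 110% while Mn falls short, record the difference as unaccounted for. If all are off together, check volumes and drying.
5. Choose a whole-plant target in mg/g, guided by your tissue results, and multiply it by dry mass produced per liter transpired. About 3 g/L suits your conditions. For example, a target of 0.04 mg/g gives a top-up of 0.12 mg/L.
6. Repeat the budget on the next crop, because any loss may continue under the new recipe. Cut back elements that accumulate, and increase Mn only if the tissue shows a need. Lettuce can have enough even when none is detectable in the final solution.

Keep Mn in a separate stock until that check is done, so you can adjust it.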